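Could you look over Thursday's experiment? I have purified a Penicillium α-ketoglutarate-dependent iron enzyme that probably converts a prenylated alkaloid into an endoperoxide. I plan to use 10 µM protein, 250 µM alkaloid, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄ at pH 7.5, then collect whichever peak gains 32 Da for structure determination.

Drop the FeSO₄ from your main reaction, and keep your present recipe only for a side-by-side comparison. Protein purified without chelators may already carry enough iron. Surplus Fe(II) can break the peroxide and leave an isomer that also shows your 32 Da gain. Quench both reactions without acid and compare retention times. If supplementation replaces the peak, collect the unsupplemented product. The evidence is limited, so test whether Fe(II) and ascorbate convert that product without enzyme. If nothing forms unsupplemented, titrate in iron up to about 10 µM, or one equivalent.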